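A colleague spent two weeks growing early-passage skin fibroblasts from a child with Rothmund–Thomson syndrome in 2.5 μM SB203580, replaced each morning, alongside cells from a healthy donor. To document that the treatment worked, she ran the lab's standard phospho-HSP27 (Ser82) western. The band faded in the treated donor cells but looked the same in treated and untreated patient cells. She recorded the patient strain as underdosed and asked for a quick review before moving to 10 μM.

This blot does not justify a higher dose. Rothmund–Thomson fibroblasts can retain phospho-HSP27 with p38 blocked, probably through another kinase, and the donor's response cannot validate the marker for them. She should rerun the paired lysates for total MK2, the direct substrate of p38, resolving 45–50 kDa well. If the vehicle lane shows a doublet and treatment removes the upper, activated band while sparing the lower, 2.5 μM worked. If that band persists, she should check the drug and dosing. Few strains have been characterized, so her own MK2 blot should decide.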